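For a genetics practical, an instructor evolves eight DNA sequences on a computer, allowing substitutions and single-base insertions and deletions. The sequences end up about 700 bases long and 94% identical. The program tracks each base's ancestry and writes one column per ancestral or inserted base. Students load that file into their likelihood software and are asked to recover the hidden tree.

Use the indel model, as you ordinarily would for data generated this way. Each insertion or deletion arises on a branch and passes to its descendants. Shared gaps therefore carry evidence of relationship. Provided each column contains homologous bases, that evidence enters through log L = Σ log P(column | tree), with gaps included.

The premise fails when an aligner such as ClustalW merges unrelated bases, which can cancel the topological gain even at 94% identity. Here the columns come directly from recorded ancestry, so the premise holds. Maximize L on the supplied file.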